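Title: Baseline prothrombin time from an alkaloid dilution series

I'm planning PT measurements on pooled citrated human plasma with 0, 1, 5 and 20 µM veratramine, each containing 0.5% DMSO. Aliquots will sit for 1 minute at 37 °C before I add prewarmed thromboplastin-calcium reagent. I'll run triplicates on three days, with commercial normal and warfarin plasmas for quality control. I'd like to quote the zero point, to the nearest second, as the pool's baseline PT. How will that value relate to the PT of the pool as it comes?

PT measures how quickly plasma forms fibrin after receiving a large excess of tissue factor, phospholipid and calcium. That strong trigger makes it fairly insensitive to small changes in the sample, and individual factor levels generally have to fall by tens of percent before it lengthens much.

Your zero point differs from the untouched pool by containing 0.5% DMSO. Could the solvent slow the enzymes or alter fibrin assembly? It can at concentrations of several percent, but yours is low, and it falls to about 0.17% on adding the usual two volumes of reagent. The volume of DMSO also dilutes the factors negligibly, and a minute at 37 °C is ordinary prewarming. I would estimate any shift at a few tenths of a second at most, comparable to replicate scatter.

The zero point should therefore match the pool's own PT at the precision you want, typically around 11–14 seconds depending on reagent and instrument. You can quote its mean as the baseline, stating that it contained 0.5% DMSO.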